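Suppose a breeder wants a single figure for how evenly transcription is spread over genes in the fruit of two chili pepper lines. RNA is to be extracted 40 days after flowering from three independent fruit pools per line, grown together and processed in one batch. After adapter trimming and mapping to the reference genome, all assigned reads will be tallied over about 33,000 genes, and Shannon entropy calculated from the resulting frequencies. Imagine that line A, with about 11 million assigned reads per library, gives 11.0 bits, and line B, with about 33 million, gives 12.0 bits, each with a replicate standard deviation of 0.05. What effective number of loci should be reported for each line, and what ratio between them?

If I follow a transcript from the fruit, it sits in a living cell until picking, faces wound responses and nucleases during any wait, and stops changing once frozen. Could it be lost before it is counted? A long warm delay could reshape the pool, but it would have to hit one line much harder to shift entropy by a whole bit. With shared growth and processing, I think that unlikely.

Next, my transcript enters the sequencing lottery, where a rare molecule has three times the chance of being drawn in line B. That does raise the number of genes detected, but entropy weights genes by frequency, so those missed contribute almost nothing. The downward bias is roughly the number of genes divided by twice the read count times ln 2. I get about 0.002 bits for A and 0.0007 for B, a difference several hundred times smaller than the observed gap. Subsampling B would change essentially nothing.

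I would therefore report two raised to the entropy: about 2,050 effective loci for A and 4,100 for B, each with a replicate standard deviation of about 3.5%. The ratio of B to A is 2.0, so at 40 days B spreads its reads over effectively twice as many equally expressed genes.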